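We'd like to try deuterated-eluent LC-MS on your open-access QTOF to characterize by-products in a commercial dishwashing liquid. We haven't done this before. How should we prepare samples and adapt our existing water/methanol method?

Keep your column and gradient, substituting D2O and CH3OD with the same additives. Ammonium acetate at 5 mM suits surfactants and adds little hydrogen. Clear the solvent swap with the facility first, and allow about 100 mL of each, in narrow bottles.

Dilute the liquid to 10 mg/mL in methanol, centrifuge, then dilute 100-fold in 1:1 D2O/CH3OD. Inject 1 to 2 µL, trying a further tenfold dilution first because surfactants linger. Divert the main peaks to waste if you need more loading.

Run a matching ordinary-solvent sample first, in both polarities with MS/MS. Then purge, equilibrate for 20 column volumes and check exchange with a known standard, running blanks between samples.

Long-tailed surfactants in the final methanol hold may elute minutes earlier when the eluents are deuterated. Extend their MS/MS and matching windows back to two minutes before the gradient ends, and check with a late surfactant standard before setting divert times.

Each exchangeable hydrogen adds 1.0063 Da. Expect one extra shift for [M+D]+, one fewer for [M-D]-, and no correction for sodium adducts.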